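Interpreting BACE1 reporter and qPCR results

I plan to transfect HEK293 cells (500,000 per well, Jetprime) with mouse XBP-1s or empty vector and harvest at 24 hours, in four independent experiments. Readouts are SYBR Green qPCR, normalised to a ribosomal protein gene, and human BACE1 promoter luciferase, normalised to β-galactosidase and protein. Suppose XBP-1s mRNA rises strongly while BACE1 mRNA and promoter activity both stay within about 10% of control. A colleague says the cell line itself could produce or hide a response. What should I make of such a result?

Let's start with what the cell line would have to do to fool us. Both readouts are flat, so there is no response for it to have produced, unless an increase and a decrease happened to cancel. The useful question is whether it could hide one. HEK293 cells would need to lack the machinery for XBP-1s to work, keep BACE1 silent, or already have saturating XBP-1s activity. None of these is likely. They express BACE1, have a working unfolded protein response, and splice little XBP1 when unstressed. The mouse protein is also well conserved and active in human cells. A neuron could supply different partners or chromatin, which limits how far we generalise, but that wouldn't make our measurement an artefact.

Next we can ask whether untransfected cells dilute the effect. To shrink a twofold induction to 10%, we would need only about a tenth of the cells to be transfected, whereas Jetprime usually reaches most HEK293 cells. The cotransfected reporter also reads mainly from cells that received XBP-1s. It responds to new transcription regardless of how slowly existing BACE1 mRNA decays, so agreement between the two assays is reassuring.

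Finally, high XBP-1s mRNA doesn't strictly prove that active protein is present, particularly as residual plasmid can contribute to the qPCR signal. However, the spliced construct needs no activation by IRE1, and 24 hours is ample for expression. Measuring a known target such as DNAJB9 in the same cDNA would document activity, and we should expect it to rise.

We can therefore take the result as a credible negative: XBP-1s overexpression does not appreciably change BACE1 mRNA or the activity of this promoter construct in HEK293 cells at 24 hours. We would report the confidence intervals to show what effect sizes are excluded, leaving BACE1 protein regulation and behaviour in neurons as separate questions.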